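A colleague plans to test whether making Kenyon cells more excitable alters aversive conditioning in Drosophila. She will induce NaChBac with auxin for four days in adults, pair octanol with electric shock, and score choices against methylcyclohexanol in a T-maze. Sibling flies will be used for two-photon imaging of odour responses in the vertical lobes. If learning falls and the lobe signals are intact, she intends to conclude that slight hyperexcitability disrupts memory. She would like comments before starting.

The plan is likely to produce just that pattern, and the conclusion would have the direction wrong. In these neurons, four days of adult NaChBac impairs learning and strongly suppresses current-evoked spiking, yet odour-evoked calcium in the axons and dendrites resembles that of controls.

Why should the calcium hold up? The likely explanation is that NaChBac's slow plateau depolarisations open calcium channels, with local compensation increasing the influx over several days. The recovery might instead be a passive side effect of expression. She need not settle this to fix the experiment, because on either account the lobes cannot tell her how well the cells spike.

The essential addition is electrophysiology at the time of conditioning. She should induce two groups identically for four days, one with the channel and one without, and obtain in vivo whole-cell recordings at the soma. She should keep each cell near −60 mV and run through one-second current injections from −40 to +100 pA, 10 pA apart. Only fast, narrow events should be scored, and their small size means checking them by eye. Scoring plateaus would inflate the apparent firing. She can then compare the groups' curves of spike number against current.

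Should she be unable to patch, she can look for the deficit by imaging cell bodies. She would divide each odour-evoked fluorescence change by its baseline and average across several odours and all the cell bodies, whether they respond or not. Expect this average to be reduced at four days. Since it also reflects synaptic input and calcium entry without spikes, a normal or elevated average would be no proof of normal or elevated firing.

She should also expect some learning to survive and plateaus to persist, so the flies should not be described as cleanly silenced. I recommend going ahead with the recordings added and the hyperexcitability premise removed.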